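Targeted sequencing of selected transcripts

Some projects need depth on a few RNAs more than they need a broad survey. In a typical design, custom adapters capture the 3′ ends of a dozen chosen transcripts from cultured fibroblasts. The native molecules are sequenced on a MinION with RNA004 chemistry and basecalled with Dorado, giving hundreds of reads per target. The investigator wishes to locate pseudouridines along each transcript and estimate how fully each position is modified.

Targeting increases depth, but it does not restore the U-to-C signature of RNA002. Under RNA004, true pseudouridines frequently produce very little mismatch, so using it as a gate rejects real sites at any coverage. Treating C calls as modified introduces a different error by admitting variants and reads from related genes.

A small panel makes the proper control easy to prepare. Transcribe every target in vitro with ordinary nucleotides, and keep the calling model and thresholds unchanged. At each nonvariant uridine, count the reference-matching reads called modified (M) and canonical (K), requiring M + K ≥ 20. Calculate M/(M + K) − f, where f is the control's false-positive rate for the 9-mer centred on that uridine. Accept and rank values from 0.20 upward, and measure f again whenever the model changes.

Deep coverage reduces sampling noise but leaves systematic error intact, so a site earns high confidence only through a separate technique applied to the same cells.

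The supporting evidence covers few, fully modified contexts and varies among laboratories. Confirm it for your panel with matched oligonucleotides containing or lacking pseudouridine.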